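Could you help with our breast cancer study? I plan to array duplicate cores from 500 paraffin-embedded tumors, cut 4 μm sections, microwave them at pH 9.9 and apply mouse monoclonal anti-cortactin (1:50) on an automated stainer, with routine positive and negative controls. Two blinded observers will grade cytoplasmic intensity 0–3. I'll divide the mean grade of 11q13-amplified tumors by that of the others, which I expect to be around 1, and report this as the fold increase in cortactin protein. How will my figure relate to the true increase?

Let's sketch grade against the amount of cortactin. Off-target binding could shuffle the tumors, but it would have to rival the specific signal. With an abundant protein, a monoclonal antibody and sound controls, we can probably trust the broad ranking.

A fold change needs more than ranking, because grade must be proportional to protein. Our curve instead rises in uneven steps and then flattens. Enzymatic detection saturates, the eye compresses intensity differences, and everything strong gets a 3. Nor does grade 0 mean no protein.

Now we put in the numbers. If the other tumors average 1, our ratio cannot exceed about 3, even if every amplified tumor has ten times as much cortactin. A plausible amplified mean of 2 to 2.5 could represent threefold or tenfold overexpression. Merely relabeling the grades 1–4 would turn a ratio of 2 into 1.5 on identical slides.

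So our figure will most likely understate the true increase, by an amount we cannot recover from the grades, and it is not even a guaranteed lower bound. We should report the grade distributions and the odds of strong staining by amplification status. For a fold increase, we need calibrated measurements on a tumor-rich subset, such as targeted mass spectrometry or linear-range immunoblots of frozen tissue.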